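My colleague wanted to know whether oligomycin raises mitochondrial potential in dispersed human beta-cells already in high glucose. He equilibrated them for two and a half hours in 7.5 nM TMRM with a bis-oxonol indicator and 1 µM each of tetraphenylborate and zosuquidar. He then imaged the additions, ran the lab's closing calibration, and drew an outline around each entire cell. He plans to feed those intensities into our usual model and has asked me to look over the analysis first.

His whole-cell outlines are appropriate. Oligomycin causes trouble in quench-mode rhodamine 123 recordings, whose interpretation assumes that mitochondrial brightness stays constant. There, a slight drug-induced dimming can pass for hyperpolarization. At 7.5 nM, however, TMRM is not quenched. Mitochondrial light is meant to vary with dye uptake, and that artifact does not apply. He has no need to redraw his regions over nuclei and can finish in the normal way.

1. He should confirm from his notes that both indicators, tetraphenylborate and zosuquidar were present throughout, since changing the bath composition would itself shift the signals.
2. He should subtract background and extract both channels for every cell. TMRM uptake also depends on plasma membrane potential, which glucose changes and the bis-oxonol reports.
3. He should mark the three calibration segments. These are the 20 minutes of TMRM decay in valinomycin, antimycin and oligomycin, the potassium steps up to 80 mM, and the complete depolarization with paraformaldehyde and gramicidin in high potassium.
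4. He should supply measured values for mitochondrial volume fraction and dye binding, then run the kinetic redistribution model. The model is needed because TMRM takes time to follow a change in either potential.
5. He should inspect the glucose response. A hyperpolarization of roughly 35–45 mV is typical for beta-cells.
6. For each cell, he should subtract the potential on the glucose plateau from the potential after oligomycin.

That difference can be taken at face value, within its uncertainty. An increase in magnitude means further hyperpolarization. If there is no change, the potential was probably near its ceiling already, and he should not conclude that the cells were making no ATP. I would approve the analysis as he proposed it.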